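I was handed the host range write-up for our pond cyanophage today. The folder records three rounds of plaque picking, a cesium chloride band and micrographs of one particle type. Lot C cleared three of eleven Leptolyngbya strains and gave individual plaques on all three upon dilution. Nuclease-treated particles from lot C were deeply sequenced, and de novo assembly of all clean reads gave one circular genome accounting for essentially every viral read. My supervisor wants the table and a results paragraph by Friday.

The usual thing is to list the susceptible strains under one phage's name, and the weakness is that purification alone cannot justify the word "one." Two phages of the same appearance can share a band and persist together through three plaque picks, so that the table pools their hosts. That worry applies when nobody has counted the genomes in the assayed stock, or when someone kept the best contig and ignored the rest.

Does it apply to me? The sequenced material was lot C, which is also what went onto the lawns. All clean reads went into the assembly, and one genome explains essentially all the viral ones. A second phage at any appreciable abundance would have left its own contigs or a pile of unexplained viral reads. This is one phage within the detection limit, and I have no reason to order primers or screen more plaques.

The dilution plates already show productive infection, so I can write this up in the ordinary way. I will tabulate all eleven strains and mark the three hosts. My paragraph will begin, "The phage productively infected three of the eleven Leptolyngbya strains tested."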